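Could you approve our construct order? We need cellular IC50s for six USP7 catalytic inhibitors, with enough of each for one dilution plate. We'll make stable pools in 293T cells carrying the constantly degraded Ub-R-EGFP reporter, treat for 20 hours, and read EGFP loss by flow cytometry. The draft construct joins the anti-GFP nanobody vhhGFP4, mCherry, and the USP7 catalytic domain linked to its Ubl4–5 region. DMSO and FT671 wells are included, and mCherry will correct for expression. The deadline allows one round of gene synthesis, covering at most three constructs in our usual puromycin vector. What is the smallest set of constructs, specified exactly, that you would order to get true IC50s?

Will EGFP actually disappear when USP7 stops cutting? A catalytic inhibitor leaves the nanobody's grip intact, so a bulky fusion stays attached to a protein that must be ubiquitinated, unfolded and fed into the proteasome. If attachment alone hinders that, potent compounds will look inactive. Correcting by mCherry would not help, and FT671 would expose the failure only after your synthesis round was spent. Weaker binding could let the enzyme act during brief visits while leaving the reporter exposed between them.

That argument identifies a risk without giving its size or the right mutation. Those are experimental findings, and the evidence for them is limited: unmodified vhhGFP4 fusions tend to give nearly full rescue without catalysis, whereas R35Q loosens binding enough to restore the inhibitor response. Weakening it much further can lose recruitment. A few FT671 wells will tell you whether the balance is right.

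Order one construct: vhhGFP4(R35Q)–mCherry–USP7 catalytic domain linked to Ubl4–5, otherwise as drafted. Mutate the arginine immediately before the conserved framework 2 tryptophan. Since a narrow window is still possible, check that FT671 strongly lowers EGFP before using the six compounds.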